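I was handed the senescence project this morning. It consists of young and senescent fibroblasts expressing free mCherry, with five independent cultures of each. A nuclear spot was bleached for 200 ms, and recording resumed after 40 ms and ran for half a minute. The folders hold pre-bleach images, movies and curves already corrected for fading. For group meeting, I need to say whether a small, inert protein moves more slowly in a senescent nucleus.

The usual approach is to fit one diffusion coefficient with an instantaneous-bleach formula, but that can read low for two reasons. It ignores movement during the bleach, and it folds any slow molecules into the same number. Those stay in the beam and bleach heavily, so a few percent in the senescent cells could pass for a general slowdown. Reports of such a pool for free fluorescent protein conflict, so I must check here.

First I will trace each nucleus and make its edge impermeable. Each pool will obey ∂cᵢ/∂t = Dᵢ∇²cᵢ − k(x,t)cᵢ, starting uniformly at 1 − f for fast molecules and f for slow ones.

Can I just start from the first post-bleach image? No, because it only shows their sum. I will simulate the 200 ms exposure and 40 ms gap, tuning the bleaching rate k to reproduce that image. Then I will add the pools over the measured spot and normalise as the data were. Fading is already corrected, so I will leave it out.

For each group, my first least-squares fit will have f = 0. The next will free f and both coefficients, from guesses of 0.05, 50 µm²/s and 1 µm²/s, and from several others. I need the whole tail, because slow recovery could take fifty times longer.

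The deciding evidence will be the residuals averaged over nuclei, especially early on. The extra pool stays only if it cures a mismatch that recurs across cultures. If its coefficient wanders, I will share it across nuclei and see whether fixing it at 0.5 or 1 µm²/s alters my conclusion.

I will present fast D and whole-nucleus, pre-bleach f separately, with intervals from resampling cultures. If I can get fluorescence correlation measurements, I will compare one- and two-component residuals there too, and distrust my model if its D is two to three times lower. A clean single fit cannot exclude a small pool, and an apparent pool might reflect photophysics or anomalous diffusion.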